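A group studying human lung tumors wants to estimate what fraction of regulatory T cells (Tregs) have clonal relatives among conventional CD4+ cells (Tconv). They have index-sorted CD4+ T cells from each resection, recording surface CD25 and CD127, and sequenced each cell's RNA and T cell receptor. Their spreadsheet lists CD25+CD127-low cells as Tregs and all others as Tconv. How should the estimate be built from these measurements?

Clone counts arise because a dividing T cell passes its receptor to its descendants, which gates then distribute according to their current surface proteins. Measured sharing therefore depends on both ancestry and gate boundaries.

Let a clone have frequency r among CD25+CD127-low cells, d among CD25+CD127+ cells, and c among CD25-negative cells of any CD127 level. Its frequency in the spreadsheet's Tconv column is

q = (1 − w)c + wd,

where w is the double-positive fraction of that column. The desired estimate is Σr over clones with c > 0, but the spreadsheet gives Σr over clones with q > 0. The excess is Σr over clones with d > 0 and c = 0. Even a small double-positive population can thus make large Treg clones count as shared.

That would be acceptable if double-positive cells were conventional, as most are in blood. In breast tumors, however, they can resemble activated Tregs and share many Treg clones. The evidence is thin and must be verified in lung, which leads to this procedure.

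1. Retain all three populations, since dropping d hides a possible intermediate.
2. Compare single cells within each tumor. FOXP3, CTLA4, CCR8, LAYN and TNFRSF9, with IL7R present but below Tconv levels, support an activated Treg-like identity. High CD40LG, TCF7 and ANXA1 without that program support a conventional one. Bulk averages cannot distinguish mixtures from intermediates.
3. Flag CD25+CD127-low cells with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.
4. Per patient, report Σr for c > 0 and for d > 0, plus clones present in all three populations.
5. Calculate Morisita–Horn similarity, 2Σrc/(Σr² + Σc²), and repeat for the other two pairs. Use q only for sensitivity analysis.
6. Check measured impurity, because 1–3% contamination can make c positive for a dominant Treg clone.

None of these quantities establishes suppressive function or a direction of conversion.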